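In at least one microplate hemolysis assay, fresh human red cells reportedly lyse noticeably in phosphate-buffered saline (PBS) alone, and by implication less in PBS containing bovine serum albumin (BSA). The assay reads released hemoglobin after 1.5 h at 37°C. The usual approach is to call PBS zero and treat a protein that reads the same as inactive. If your protein lowers background lysis while causing some lysis of its own, that approach underestimates its activity or misses it.

It is possible that proteins in general lower background lysis, but that is unproven. Alternatively, the buffer, plates or handling could cause damage that albumin masks and other proteins do not. In that case, a BSA zero would make a harmless protein look hemolytic. A gap between PBS and BSA therefore does not tell you which baseline is right.

By default, run both baselines on the same plate, with time-zero and full-lysis wells. A workable recipe, not known to be better than using PBS alone, is 5 × 10^7 cells in 100 µL with 1 µM test protein for 1.5 h at 37°C, with BSA in PBS as the negative control. There is no established BSA concentration for this recipe, so start by matching your protein's molarity and buffer.

Also include a function-disrupting mutant or a competing ligand if you have one. For at least one hemolytic sugar-binding protein, competing sugars at about 60 mM reduce hemoglobin release, and a double mutation reduces it without abolishing it. A drop with the mutant supports real activity whichever baseline you use, but a partly active mutant cannot serve as zero. Add any competing ligand to the baseline wells too, since it could change background lysis.

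If PBS reads above BSA, repeat the plate with triplicate wells of an unrelated inert protein, or a fully inactive form of yours, at the test concentration. If it lowers the background as much as BSA does, use the protein control as zero. If it does not, report both baselines, and call a protein reading no higher than PBS hemolytic only if lysis rises with dose or falls specifically with a mutant or inhibitor.

Background lysis could differ with other blood sources, media, temperatures or incubation times, so run both baselines there too. If all negative controls are high, check the buffer, cells and plates first. If PBS and BSA agree and stay near time zero, use either. If they differ, count a protein clearly above both as hemolytic, and run the inert-protein check before judging one that equals PBS or falls between them.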